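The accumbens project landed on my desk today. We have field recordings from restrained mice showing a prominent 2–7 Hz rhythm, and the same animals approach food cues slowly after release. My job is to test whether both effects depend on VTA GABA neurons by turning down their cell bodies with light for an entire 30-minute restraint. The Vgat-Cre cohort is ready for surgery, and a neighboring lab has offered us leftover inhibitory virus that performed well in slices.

Good slice performance does not tell me what will still work at minute 29 in an awake mouse. If the gift is eArch3.0, I should decline it. Its currents are large, but its grip on these cells can loosen inside a minute, and I could wrongly conclude that they do not matter. I want eNpHR3.0, which can keep them suppressed for the half hour despite its reputation for inactivation. That preference rests on little evidence, and experience elsewhere is mixed, so I must confirm it here.

1. I will inject Cre-dependent AAV5-eNpHR3.0 into both sides of the VTA, about 0.5 µL per site, and allow four weeks or more.

2. I will deliver continuous 532 nm light at about 10 mW through 200 µm, 0.22 NA fibers, matching power and duration in fluorophore-only mice. If I lower the power to limit heating, I must recheck persistence.

3. In optrode pilots, I will give one-second pulses ten seconds apart and keep units whose decrease beats 95% of the differences from shuffled on and off bins. That only shows that they respond.

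4. I will then illuminate for all 30 minutes and compute 100 × light-on activity / light-off activity. Bins will be seconds wide during minute one and minutes wide thereafter, since an overall mean could conceal fading. Both conditions need restraint, because stress itself shifts firing.

5. I will compare every bin with 100% using Bonferroni-corrected one-sample tests. The last bins should be about as low as the first.

6. I will keep recording after light offset, because chloride loading and rebound could affect the food test.

Reduced 2–7 Hz power would be supporting evidence during restraint, though it would be no use as a check in a familiar arena. Even if everything holds, I will claim sustained suppression rather than complete silencing.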